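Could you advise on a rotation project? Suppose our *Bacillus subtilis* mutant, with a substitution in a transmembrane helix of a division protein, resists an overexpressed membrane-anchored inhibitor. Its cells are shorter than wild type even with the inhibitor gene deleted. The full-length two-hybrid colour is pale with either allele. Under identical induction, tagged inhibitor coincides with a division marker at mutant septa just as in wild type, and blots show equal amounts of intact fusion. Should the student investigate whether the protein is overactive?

Yes, have the student investigate activation. The time to hesitate is when retained binding rests on a pale two-hybrid colour alone. With YneA and FtsW, that colour can look unchanged even though a helix substitution weakens association and removes visible septal recruitment. In your case the inhibitor is seen at the septum, in the resistant cells, with induction and abundance controlled. Recruitment is a direct observation, so there is no need to build inhibitor fragments before proceeding.

The short cells supply a separate reason to suspect activation, since that phenotype does not require the inhibitor.

Compare otherwise identical wild-type and mutant strains lacking the inhibitor, in the same medium and growth phase. Measure growth rate along with length at division, because slow growth can also make cells small. Use time-lapse imaging to ask whether constriction starts sooner or proceeds faster. Then induce the inhibitor and follow whether septa that contain it continue to close.

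Keep tolerance of bound inhibitor as the alternative, and start the student on the length and constriction measurements.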